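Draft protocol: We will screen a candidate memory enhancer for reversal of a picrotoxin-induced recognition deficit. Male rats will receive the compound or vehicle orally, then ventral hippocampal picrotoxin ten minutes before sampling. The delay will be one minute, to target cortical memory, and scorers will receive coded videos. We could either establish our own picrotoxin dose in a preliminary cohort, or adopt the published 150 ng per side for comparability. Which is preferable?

Comments: Observer bias is the standard objection to a rescue experiment, and coding the videos reduces it, though visible drug effects can still reveal the treatment. The weaker point is accepting on outside authority that a challenge impairs only the function of interest. If it also disturbs the animal more broadly, anything that relieves the disturbance will appear to restore that function. A mild anticonvulsant could thus leave your screen labelled a memory enhancer.

Establish your own dose. Although published as subconvulsive, 150 ng can leave most rats with seizure-related signs and cut their sample exploration, without aversive stress. These are prime candidates for explaining the deficit, though causation is unproven. Other groups' findings are mixed, so check as follows.

1. Pilot picrotoxin against saline, stepping down if signs appear. Even 100 ng can cause both problems.
2. Log shakes, twitching, wild running, clonic movements and loss of posture in every rat, from infusion through testing.
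3. Predefine exclusions for convulsions and for under 5 seconds of exploration in either phase.
4. Test counterbalanced muscimol and saline in a dorsally cannulated cohort before calling the task cortical, because dorsal hippocampal inactivation can impair it at one minute.
5. Compare signs and sampling across all arms. If rescue accompanies fewer shakes or longer sampling, report restored novelty preference and name those explanations.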